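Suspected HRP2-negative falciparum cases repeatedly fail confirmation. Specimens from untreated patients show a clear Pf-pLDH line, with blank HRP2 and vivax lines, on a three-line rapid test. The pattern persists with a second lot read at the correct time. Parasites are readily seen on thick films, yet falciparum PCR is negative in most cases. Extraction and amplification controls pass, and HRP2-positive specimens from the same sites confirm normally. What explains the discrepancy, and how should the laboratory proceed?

The likeliest explanation is a non-falciparum species cross-reacting with the Pf-pLDH line, probably through shared pLDH epitopes. P. malariae is my first suspect, followed by P. ovale, or P. knowlesi with Southeast Asian exposure. On the Bioline P.f/P.f/P.v test, malariae and ovale often give this line alone. That would explain visible parasites, blank HRP2 and vivax lines and negative falciparum PCR. Deleted falciparum should still amplify, provided the PCR target lies outside the deleted regions.

The cross-reaction may not occur with every kit or in every setting, so check your line patterns against species. Run pan-Plasmodium and species-specific 18S PCR on the existing extracts, covering malariae and both ovale species. Meanwhile, have an experienced microscopist examine thin films for the band forms and rosettes of P. malariae or the oval, stippled cells of P. ovale. If only the genus assay is positive, sequence its product. If morphology suggests falciparum, try a second target such as varATS, in case of primer mismatch. If everything is negative, check specimen identity, review the films and re-extract.

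Include the minority that did confirm as falciparum, since they may be mixed infections. Call a deletion only when hrp2 or hrp3 fails to amplify while single-copy falciparum controls amplify well, ideally with an HRP2 antigen assay in support.

For now, report the unconfirmed cases as malaria with species unresolved, however strong the line, and exclude them from falciparum and deletion counts. Tell the clinicians so that treatment proceeds, covering possible falciparum, with patients recalled and assessed for relapse prevention if P. ovale is found.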